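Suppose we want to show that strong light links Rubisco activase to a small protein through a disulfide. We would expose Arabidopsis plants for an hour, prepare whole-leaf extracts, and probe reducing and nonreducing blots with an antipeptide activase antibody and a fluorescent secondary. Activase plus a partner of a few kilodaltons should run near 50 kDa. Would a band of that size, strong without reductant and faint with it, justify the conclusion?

Treat that band as background if it coincides with the Rubisco large subunit (RbcL), until it proves absent from an unreduced knockout and is independently shown to contain activase. The rule follows from how a blot signal arises.

An antibody reports everything it binds at a given position. We can therefore write the signal as S = T + B, where T comes from the target and B from everything else. RbcL dominates leaf protein near 50 kDa, so even weak binding to it could make B large.

Comparing unreduced and reduced lanes gives ΔS = ΔT + ΔB. The usual reading assigns the whole difference to a disulfide complex, which assumes that ΔB is zero. That assumption is unsafe here. On gelatin-blocked PVDF with fluorescent detection, omitting reductant strengthens the signal at RbcL, probably through nonspecific binding, though why binding would increase is unknown. One difference cannot determine two unknowns, so each further step must supply new information.

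First, measure ΔS cleanly. Split one reductant-free extract, add 2.1 M 2-mercaptoethanol to one aliquot and an equal volume of water to the other, and run them with empty lanes between.

Second, overlay the antibody signal on a total-protein stain to see whether the band lies on RbcL.

Third, probe a duplicate with an unrelated primary from the same host and the same secondary. The same reductant-sensitive band points to B. A blank does not make B zero, because each antibody has its own cross-reactions.

Fourth, set T to zero with an activase knockout, run unreduced and with equal RbcL so that B is comparable. An unchanged band is off-target, a weaker one may contain both terms, and a missing one depends on activase.

Finally, since dependence does not prove composition, identify activase in the band by independent means. Begin the search for the small partner only when the last two tests both support it.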